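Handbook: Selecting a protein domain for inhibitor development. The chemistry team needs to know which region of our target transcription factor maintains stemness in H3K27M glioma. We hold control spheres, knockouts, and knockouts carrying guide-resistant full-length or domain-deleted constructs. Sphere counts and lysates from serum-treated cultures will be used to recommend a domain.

1. Keep every line in 10% FBS for four to five weeks or longer. Early on, even controls flatten, making essential domains look dispensable.
2. Return floating cells when feeding through the die-off, since they may include emerging spheres.
3. Count regrown spheres in ten random fields per flask. Judge deletions only if controls and the full-length rescue regrow, because some lines never do and rescue can be partial.
4. Lyse floating and attached populations separately. Attached controls can lose target expression, which makes them a misleading reference for rescue.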